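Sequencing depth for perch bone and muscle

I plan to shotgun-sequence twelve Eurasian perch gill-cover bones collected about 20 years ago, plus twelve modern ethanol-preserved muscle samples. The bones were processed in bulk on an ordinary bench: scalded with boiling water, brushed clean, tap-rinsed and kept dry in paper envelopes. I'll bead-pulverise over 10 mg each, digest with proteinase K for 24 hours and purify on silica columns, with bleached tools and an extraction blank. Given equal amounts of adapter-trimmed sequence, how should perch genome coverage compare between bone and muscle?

With equal numbers of trimmed bases, coverage depends on the fraction that is perch, how much of that maps confidently, and how much is redundant.

The ordinary bench and tap rinse could have added human and bacterial DNA, but to cut coverage substantially it would have to rival the fish's own DNA in mass. Over 10 mg of fairly recent bone should yield very roughly tens to hundreds of nanograms, whereas handling and rinsing usually leave traces. Microbial growth is what overwhelms buried bone, and cleaning followed by dry storage gives it little opportunity. Unless some envelopes became damp or mouldy, most of the DNA should be perch. Any carry-over between fish would matter more for genotype calls than for depth.

Scalding and twenty years of storage will have fragmented the DNA, although brief heating does not destroy it and dryness slows later decay. Because you are comparing after trimming, bases lost to adapter read-through are already accounted for. Fragments of roughly 50 to a few hundred bases still map well outside repeats. Some penalty remains: short inserts map less well within repeats, overlapping mates read the same bases twice, and low-yield extracts produce more PCR duplicates. These losses are usually moderate at low to medium depth, but grow if you sequence a small library very deeply. Compare the groups after removing duplicates and counting overlaps once.

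For scale, the perch genome is roughly 1 Gb, so 10 Gb of trimmed sequence can give at most about 10×, and good muscle libraries should come fairly close to that.

Expect the bones to give broadly comparable genome-wide coverage, probably somewhat lower and more variable among samples than the muscle, with the shortfall coming mainly from short fragments and duplicates.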